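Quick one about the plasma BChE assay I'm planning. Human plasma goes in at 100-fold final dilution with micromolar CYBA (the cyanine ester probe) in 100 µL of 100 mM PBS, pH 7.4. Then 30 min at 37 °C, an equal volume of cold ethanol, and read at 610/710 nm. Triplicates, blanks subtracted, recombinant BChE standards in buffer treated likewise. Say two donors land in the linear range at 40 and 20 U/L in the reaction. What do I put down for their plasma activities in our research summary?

The ethanol halves the concentration before reading, but your standards go through the same step, so that factor is already built into the curve. Since 40 and 20 U/L refer to the reaction itself, only the 100-fold plasma dilution needs undoing. That dilution also leaves just 1% plasma, and about 710 nm is a quiet region for plasma fluorescence, so standards in buffer are reasonable here.

Put down 4,000 and 2,000 U/L (4.0 and 2.0 U/mL), with the triplicate standard deviations also multiplied by 100. Describe them as plasma BChE activities measured with CYBA at 37 °C against recombinant BChE, and give the standard's unit definition.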